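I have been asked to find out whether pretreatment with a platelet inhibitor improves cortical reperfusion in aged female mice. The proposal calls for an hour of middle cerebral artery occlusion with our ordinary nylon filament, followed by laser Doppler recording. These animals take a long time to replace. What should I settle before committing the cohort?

I need to know how well my controls recover without help. Young C57BL/6 males under isoflurane regain around 85% of baseline within an hour of bare nylon coming out. If mine do likewise, even a good inhibitor could look inert.

In those males, putting collagen on the filament brings recovery down to around a third. It also makes infarcts about twice as large, which matters for frail animals. Neither figure is established for aged females.

So I'll begin with a few vehicle mice, confirm that occlusion takes flow under 20%, and record for 60 minutes after withdrawal. If flow stays consistently low, I'll exclude a still-tied common carotid, a perforation and a shifted probe, then keep our filament. That would show room for improvement without telling me its cause.

If flow rebounds, I'll heat-blunt 6-0 nylon, dip it repeatedly in 1 mg/ml collagen suspension, and air-dry it, targeting a gain of about 5 µg. I'll pilot these beside bare filaments with extra postoperative care, and switch if they give a consistent deficit with acceptable survival.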